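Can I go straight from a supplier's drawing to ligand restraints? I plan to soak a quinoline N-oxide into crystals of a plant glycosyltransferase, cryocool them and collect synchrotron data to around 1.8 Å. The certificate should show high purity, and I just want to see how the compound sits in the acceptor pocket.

Let a difference map place the oxygen before you build the ligand. In *Bacillus anthracis* IMP dehydrogenase, a quinoline N-oxide appears with its oxygen on a ring carbon, which is reason to check your enzyme too. A certificate only covers the starting material, and restraints will make either isomer look neat.

Clear the waters from the pocket and calculate the map. Orient the ring using its outline and substituents, making sure it is not flipped. Oxygen density attached to nitrogen supports the supplier's drawing, whereas density 1.2–1.4 Å from an adjacent carbon indicates migration.

If migration seems plausible, run identical refinements of both isomers, each with its own restraints (about 1.30 Å for N–O and 1.24 Å for the quinolone C=O). Judge them by nearby difference peaks, oxygen B-factors and hydrogen-bond partners, since R-free is too insensitive. An absent peak proves nothing, so with an ambiguous map you should retain the N-oxide and say it is uncertain. Otherwise, deposit the isomer the density favors, and name both the soaked and the modeled compound.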